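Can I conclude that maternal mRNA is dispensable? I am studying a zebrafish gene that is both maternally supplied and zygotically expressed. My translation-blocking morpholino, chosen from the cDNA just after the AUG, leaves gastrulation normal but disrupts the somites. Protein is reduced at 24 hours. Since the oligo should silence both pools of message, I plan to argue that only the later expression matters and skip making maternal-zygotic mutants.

Hold that conclusion until you have checked splicing by RT-PCR. Your oligo could be blocking translation poorly while disrupting splicing of zygotic RNA. Maternal message is already spliced and would escape that effect, giving you the same late phenotype.

Align the target with the genome. If it straddles two exons, a run of about 12 matching bases may suffice to keep the intervening intron in, though nobody knows how often this happens. If it sits within an internal exon, that exon may be dropped. Even oligos covering the AUG can do this.

At your usual dose, sample embryos after zygotic transcription begins. Put primers in the exons flanking the junction or exon, adding an intronic primer for a long intron, and look for larger and smaller products. Larger ones must be DNase-resistant, dependent on reverse transcriptase, and enriched over control-injected siblings. Sequence the products and quantify normal transcript against a reference.

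Whatever you find, measure protein before gastrulation and try a non-overlapping oligo. Normal early development says little unless early protein was actually depleted.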